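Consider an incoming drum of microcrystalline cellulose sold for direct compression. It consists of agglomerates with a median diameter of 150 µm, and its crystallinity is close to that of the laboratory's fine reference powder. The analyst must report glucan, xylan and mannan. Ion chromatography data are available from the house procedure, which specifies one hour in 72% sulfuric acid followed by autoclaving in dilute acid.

Similar crystallinity does not guarantee similar dissolution. Coarse agglomerates may retain unhydrolysed cellulose, which understates glucan and exaggerates the hemicellulose share. Ball-mill and dry such material, and allow four hours of swelling at room temperature before dilution. As this duration rests on slender evidence, verify it beside a one-hour swell and the reference powder. A gain in glucose with unchanged xylose and mannose supports the longer treatment, whereas declining xylose indicates damage. Express each polymer against weighed dry mass, and declare the deficit, since several percent can remain unexplained.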